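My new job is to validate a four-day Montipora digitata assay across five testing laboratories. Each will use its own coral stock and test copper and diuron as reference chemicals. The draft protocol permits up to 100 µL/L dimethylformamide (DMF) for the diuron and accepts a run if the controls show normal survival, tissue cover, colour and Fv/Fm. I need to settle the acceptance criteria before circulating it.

A quick validation could certify five sets of solvent controls as unaffected while the corals were reacting to DMF. Those four criteria detect nothing over 96 h even at 15 times the permitted level. Meanwhile, one or more clones of this species eject mesenterial filaments in DMF, increasingly with dose and probably from below our ceiling. I cannot assume the laboratories' clones will behave the same way.

Diuron does not need a carrier. Everyone can stir 50 mg/L in seawater for at least 48 h at 26.5 ± 1.5 °C, allow at least 1 h of settling, and dilute the central 80%. They should renew at 48 h and measure new and spent solutions.

Any laboratory needing DMF should first compare six separately housed fragments at its dose with six in seawater, renewing halfway and scoring ejection blind at 96 h. A gap of one or two calls for a larger repeat. A clear excess means abandoning DMF or rechecking at about 6 µL/L or less.

I will make direct dosing the standard, and require ejection scores from both controls in every run that uses DMF.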